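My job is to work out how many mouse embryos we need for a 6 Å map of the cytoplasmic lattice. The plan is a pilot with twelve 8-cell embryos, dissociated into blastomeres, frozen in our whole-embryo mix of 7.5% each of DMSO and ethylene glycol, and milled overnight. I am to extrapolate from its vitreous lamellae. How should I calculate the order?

Any forecast will inherit the pilot's inefficiencies, and one setting in this pilot belongs to a bigger specimen. Overprotection raises no alarm in a check designed to catch underprotection, so its cost gets counted as part of the experiment's natural difficulty.

For us, that means clean ice with needlessly low protein contrast. Poorer alignment would probably inflate the particle requirement, and I'd order animals to make up for a solution. I can't correct for this afterwards, because the effect of dose alone hasn't been isolated.

The concentration has to be settled first, then. Separated 6/8-cell blastomeres vitrify dependably at 2.33% of each, about a third of our mix, and incompletely at 1.75%. I'll use 3 minutes at 1.75% and 3 at 2.33%, checking final doses on either side on our freezer. Then I'll plot 1/d² against ln N, for resolution d and particle count N, extend the line to 6 Å, and divide the particles required by the yield per embryo. Only data from the lowest reliably vitrifying dose will go into that plot.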